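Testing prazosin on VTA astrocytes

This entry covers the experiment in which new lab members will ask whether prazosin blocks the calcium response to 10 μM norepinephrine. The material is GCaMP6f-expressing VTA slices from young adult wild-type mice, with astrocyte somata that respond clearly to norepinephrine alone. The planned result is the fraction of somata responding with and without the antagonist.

Responder fractions mislead when cells keep responding at reduced strength. That can happen in IP3R2 knockout VTA, where most somata retain a plateau about a third as high as wild-type oscillations, so size and shape must be compared. These slices are all wild type, and prazosin almost abolishes their somatic response. Counting therefore answers the question.

1. Include norepinephrine-only slices in each session. Wild-type responsiveness differs between labs, and this confirms that the day's tissue has a response to block.
2. Select somata at 820 nm, because calcium-independent fluorescence prevents a bias toward active cells.
3. Record baseline and three minutes of norepinephrine at 920 nm in 1 μM TTX, with or without prazosin. Match the settings so that only the antagonist differs.
4. Count somata exceeding their pre-drug mean by four standard deviations during the first response minute. Take the timing from controls, since blocked slices may have no clear onset.
5. Report both fractions, and conclude that prazosin blocks the response when responders all but disappear.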